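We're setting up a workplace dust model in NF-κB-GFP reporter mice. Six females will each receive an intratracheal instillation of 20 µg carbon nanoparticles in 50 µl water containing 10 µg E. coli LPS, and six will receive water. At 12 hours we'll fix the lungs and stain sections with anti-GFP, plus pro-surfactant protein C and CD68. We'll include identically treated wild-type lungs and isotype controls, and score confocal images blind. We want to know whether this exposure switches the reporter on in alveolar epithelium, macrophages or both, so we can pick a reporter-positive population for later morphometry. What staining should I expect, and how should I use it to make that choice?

The 10 µg of LPS is a strong inflammatory dose for a mouse lung and will probably dominate the response. Some may adsorb to the carbon, but the particles reach the same airspaces, and even a tenth of that dose should cause inflammation. Macrophages will respond through TLR4 and release TNF and IL-1, which activate NF-κB in neighbouring epithelium. I couldn't attribute the signal to carbon, but the question concerns the combined exposure, so water is a suitable comparison.

By 12 hours the first wave of signalling may have passed, but GFP outlasts it and inflammation will be continuing. I therefore expect patchy GFP, following deposition, in both CD68-positive macrophages and pro-SP-C-positive type II cells. Which is brighter would be a guess, since that depends partly on the reporter line. Recruited neutrophils may also be positive, and type I cells will carry neither marker.

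Could GFP appear in a cell that never made it? Macrophages can swallow reporter-positive debris, but that should give vacuolar spots, distinguishable by confocal imaging from diffuse reporter expression. Optical sectioning should likewise separate a macrophage from the type II cell beneath it. Autofluorescence and antibody sticking to carbon or Fc receptors will show up in the treated wild-type and isotype controls. Carbon could obscure fluorescence in heavily laden macrophages, although at 20 µg I expect most to retain readable cytoplasm.

At scoring, recruitment could inflate positive cell counts, but the fraction positive within each marker-defined population, compared with water-treated reporters and with the mouse as the unit, answers the question being asked.

I see little risk of this design misdirecting the choice, so I would go ahead as planned and pick the population with a consistent rise in diffuse GFP over controls. If both respond, as I expect, I would take type II cells for morphometry of the alveolar wall, or macrophages if the interest is particle handling.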